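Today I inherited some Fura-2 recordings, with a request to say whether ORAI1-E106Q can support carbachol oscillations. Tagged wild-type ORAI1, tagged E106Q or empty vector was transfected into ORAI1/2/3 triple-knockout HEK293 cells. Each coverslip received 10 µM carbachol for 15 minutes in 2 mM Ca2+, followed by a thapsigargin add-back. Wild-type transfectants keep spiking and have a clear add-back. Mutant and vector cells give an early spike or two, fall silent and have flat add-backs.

Is there any reason to distrust the plain reading? A flat add-back can mislead when a pore mutant is expressed on top of native ORAI proteins. Some channels may then still conduct, and a trickle that Fura-2 misses can apparently keep the stores supplied for spiking.

These hosts lack all three isoforms, however. There are no native subunits for the mutant to inhibit incompletely, and the vector cells already show what happens without ORAI entry in the oscillation assay. I can analyze this as an ordinary rescue experiment.

First, I will select cells with similar tag fluorescence and confirm from the images that both proteins reach the cell surface. Failure to rescue means little if the protein is missing.

Second, I will subtract background, calculate the 340/380 ratio and apply one spike threshold to every group.

Third, I will sort the traces. Repeated spikes that return to baseline count as oscillation, a signal holding at least 25% of the initial peak for five minutes counts as a plateau, and at most one spike counts as nonresponding. I will also note when spiking ends, so that two early spikes are not mistaken for a sustained train.

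Fourth, I will report those fractions for each coverslip, together with frequency among oscillators, and compare groups across independent transfections.

Finally, I will pair each cell's carbachol trace with its own add-back to confirm that rescue of spiking accompanies rescue of entry.

If the scoring bears out what the traces appear to show, I will write that wild-type ORAI1 restores sustained oscillations and E106Q does not under these conditions. The early spikes are what I would expect from Ca2+ already in the stores. The recordings in hand are enough to answer the question.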